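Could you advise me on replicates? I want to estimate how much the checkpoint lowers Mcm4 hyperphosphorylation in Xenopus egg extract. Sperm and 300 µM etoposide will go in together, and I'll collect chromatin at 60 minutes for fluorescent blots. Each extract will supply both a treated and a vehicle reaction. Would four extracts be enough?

Variation between egg batches is the usual concern, but your pairing allows for that. I'm more interested in your equating one drug's effect with one pathway's. Any second action enters that estimate, however often you repeat it. Ranolazine blocks a current that lengthens mouse heart action potentials, yet prolongs them, probably through other currents.

Your estimate could be consistently too large. Etoposide can trap topoisomerase II on sperm that are still decondensing, leaving small nuclei with less bound Cdc7 kinase, regardless of the checkpoint. That shortage probably lets checkpoint-driven dephosphorylation win.

Not every lab sees this, so spend your first extract comparing additions at 0, 15 and 30 minutes, with and without 5 mM caffeine. Look for small nuclei and Cdc7 loss that caffeine can't reverse. Then pilot addition at about 30 minutes, confirming nuclear formation and checkpoint activation, and choose your replicate number from that scatter, allowing that Mcm4 may not change.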